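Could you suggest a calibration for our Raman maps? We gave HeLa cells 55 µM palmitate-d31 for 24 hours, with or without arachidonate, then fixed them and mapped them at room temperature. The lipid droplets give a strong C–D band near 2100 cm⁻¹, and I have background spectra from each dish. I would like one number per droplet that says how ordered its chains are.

Most people would first blend palmitic acid-d31 with oleic acid, but those standards are unlikely to match your palmitate-only droplets. Such droplets can be ordered, with a narrow band at low wavenumber. Oleic-rich blends are too fluid, and blends with more palmitic acid appear to mix incompletely.

Use the phospholipids DPPC-d62 and unlabeled DOPC, even though droplets are mostly neutral lipid. They cover nearly the whole cellular range.

Mix them in chloroform at x = DOPC/DPPC-d62 from 0 to 8 in steps of 0.5. Dry them on calcium fluoride and check that about ten positions per spot agree. Crop to 2000–2300 cm⁻¹, remove the slope, normalize, and overlay droplets from both treatments. Regress intensity on x with piecewise cubic Hermite polynomials to obtain y(x). Then fit each droplet as αy(x) + βb + γν + δ, with background b, wavenumber ν, and nonnegative α and β.

Expect palmitate-only droplets near x = 0, the ordered end. Report any that peak below pure DPPC-d62 in wavenumber as out of range.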